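A biochemist naturally assumes that if one protein pulls down its partner, the partner will return the favour. In membrane complexes, real partners often fail the reverse test, possibly because tags are buried, so insisting on both directions discards members.

A cell biologist may likewise count mammary progenitors by the organoids visible in gel. Some progenitors make clones too small to see, and only replating the apparently empty wells reveals them. Both rules demand something that certain true cases lack.

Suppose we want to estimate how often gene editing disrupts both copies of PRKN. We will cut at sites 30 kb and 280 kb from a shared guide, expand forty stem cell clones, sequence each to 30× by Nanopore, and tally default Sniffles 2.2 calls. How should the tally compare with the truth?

Here too, candidates must qualify before anyone sees them, so losses will concentrate in one class. The counterpart of the reverse pull-down is a depth test applied above 50 kb. A heterozygous deletion should leave half the flanking depth, but uneven coverage can lift it past the ceiling of about 0.66. Expect any such losses to lower the tally.

Sniffles can call one deletion correctly and miss a larger one opposite it, so leave single-call clones undetermined. Plot binned depth across PRKN and a few megabases either side in every clone. Rerun with `--long-del-coverage 1.5`, confirm new calls by depth and junction reads, and phase them. Score large gains from depth, since tuning and realignment may not recover them.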